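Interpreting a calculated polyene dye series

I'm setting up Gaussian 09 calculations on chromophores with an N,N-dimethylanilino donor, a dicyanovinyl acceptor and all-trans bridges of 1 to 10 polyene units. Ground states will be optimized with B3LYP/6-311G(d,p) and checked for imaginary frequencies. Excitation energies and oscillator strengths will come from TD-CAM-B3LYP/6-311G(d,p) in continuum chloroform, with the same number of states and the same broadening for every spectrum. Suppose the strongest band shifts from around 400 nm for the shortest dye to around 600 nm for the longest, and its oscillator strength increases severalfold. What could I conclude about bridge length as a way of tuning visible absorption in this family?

TD-DFT gives vertical excitation energies, which locate the absorption bands, and oscillator strengths, which measure their integrated intensities. In a donor–acceptor polyene, the strongest low-energy band is a π→π* transition with some charge transfer from the dimethylanilino end towards the dicyanovinyl end. Lengthening the bridge spreads the orbitals over more atoms, narrowing the energy gap and increasing the transition dipole. CAM-B3LYP suits such a series because its long-range exchange limits the spurious lowering of charge-transfer states as molecules get longer.

Since charge-transfer bands respond to polarity, could the chloroform be creating the trend? Its effect would have to vary across the series by something approaching the whole shift, which is from 3.10 to 2.07 eV, or about 1 eV. Solvent shifts for dyes like these in chloroform are roughly a few tenths of an electronvolt, and they act in the same direction for every member. Only the smaller variation in that shift affects your comparison. Another solvent would move the maxima somewhat while leaving the overall trend intact.

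You could therefore conclude that bridge length is predicted to be an effective way to tune both the position and the strength of visible absorption in this family. Going from one to ten units moves the main band from the violet edge to the orange region, corresponding roughly to a change from yellow to blue solutions. The severalfold rise in oscillator strength means correspondingly greater integrated absorption per molecule, and your uniform method and broadening make the spectra directly comparable.

Expect diminishing returns, with the first few units lowering the energy most and later ones approaching a limit because bond-length alternation keeps the gap finite. Plotting excitation energy and oscillator strength against the number of units will show which length reaches a chosen spectral region and where further extension gains little.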